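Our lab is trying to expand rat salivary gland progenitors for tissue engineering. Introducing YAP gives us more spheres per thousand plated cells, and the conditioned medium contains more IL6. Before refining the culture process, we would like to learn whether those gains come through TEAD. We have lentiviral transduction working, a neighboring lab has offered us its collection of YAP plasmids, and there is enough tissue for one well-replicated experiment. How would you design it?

The usual first choice would be to borrow YAP S94A and see whether the gains disappear. That would leave your question open, since the mutation disturbs association with serum response factor (SRF) along with TEAD. Mammary cells can lose both of these responses with S94A yet show more of each when TEAD is depleted. The SRF evidence is sparse, and your gland may behave differently.

Use your tissue for TEAD depletion instead. Find out which paralogs the progenitors express and cover them all with shRNA. Prepare four groups by pairing vector or wild-type YAP with control or TEAD shRNA. Two further groups with SRF shRNA would check that alternative. Decline any hyperactive YAP construct, whose anchorage-independent growth can inflate sphere numbers.

Interpret the experiment only if Cyr61 and Ankrd1 decrease. For each readout, work out the gain over the matching vector group, then express the gain under knockdown as a fraction of the control gain. Look at the raw baselines too. If healthy cells retain almost nothing, TEAD is probably required. Full or increased gain argues otherwise, while partial retention suggests partial dependence or surviving TEAD. Confirm later with shRNA-resistant TEAD.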